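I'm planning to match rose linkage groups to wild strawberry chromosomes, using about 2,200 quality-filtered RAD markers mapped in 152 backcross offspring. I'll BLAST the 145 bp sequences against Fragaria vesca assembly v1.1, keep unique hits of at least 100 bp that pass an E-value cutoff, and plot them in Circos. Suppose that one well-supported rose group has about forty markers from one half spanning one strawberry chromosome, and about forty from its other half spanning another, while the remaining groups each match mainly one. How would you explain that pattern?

The natural explanation is a chromosome rearrangement since rose and strawberry diverged. If that turned out to be wrong despite clean filters, I would look first at the reference, because unique hits and good E-values cannot tell me whether a scaffold was assigned to the right chromosome.

Version 1.1 is an early short-read assembly, and misplaced or reversed scaffolds could certainly produce stray links and false local inversions. To create this pattern, though, it would have to assign roughly a chromosome's worth of sequence wrongly, so that forty hits spread along an entire pseudochromosome really belonged with the other forty. Its scaffolds were anchored to a strawberry genetic map, so that would require many coordinated errors. I consider that very unlikely.

The other unseen step is a false join between two rose groups, since BLAST accepts whatever grouping I supply. That should leave a weak junction held together by a few markers, or an unexpected number of groups. A well-supported group in a map with the expected seven argues against it, and I can confirm this by inspecting pairwise linkage across the junction.

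Chromosome counting also helps. Both genera have a base number of seven. If one rose group covers two strawberry chromosomes, the other six must share the remaining five or take a piece of those two. I would therefore expect some strawberry chromosome to match two rose groups, which is compatible with each of those groups matching mainly one chromosome.

I would read the pattern as broadly conserved synteny with a real, large rearrangement, most simply a fusion or fission with a compensating event elsewhere, or a translocation. One rose chromosome carries material found on two strawberry chromosomes. Deciding which lineage changed needs an outgroup, and a newer strawberry assembly would sharpen the boundaries, but I would expect the main correspondence to hold.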